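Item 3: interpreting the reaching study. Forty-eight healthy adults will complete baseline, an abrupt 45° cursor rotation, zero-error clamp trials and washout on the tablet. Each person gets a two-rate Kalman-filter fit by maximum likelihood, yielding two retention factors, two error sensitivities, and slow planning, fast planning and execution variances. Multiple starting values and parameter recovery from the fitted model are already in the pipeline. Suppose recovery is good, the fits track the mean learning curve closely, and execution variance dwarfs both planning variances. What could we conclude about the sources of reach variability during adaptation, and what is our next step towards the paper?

In this model, planning noise is variability that enters a state and carries into later trials, while execution noise is whatever lasts for a single trial. A large execution term could therefore come from noisy movement, but also from tablet error, planning fluctuations drawn afresh on each reach, or changes of aim that the model cannot represent. The last is a particular risk with an abrupt 45° rotation, which people usually notice and often answer by trying different directions. A short burst of large, erratic aiming changes could inflate a variance that is assumed constant throughout the session.

The supposed successes do not exclude this. Multiple starts address local optima, and recovery shows that parameters can be estimated when the model itself generates the data. Neither shows that people behave like the model. A close mean curve says little about variability, and sudden individual changes of strategy can average into smooth learning.

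Had planning variance dominated instead, sustained re-aiming or slow postural drift could equally have produced it, so neither ordering identifies a physiological source. The raw sizes are also not directly comparable. Planning noise accumulates, and with retention near one, a small amount per trial can account for substantial spread, especially in the clamp, where visual error no longer corrects it. For now, you could conclude only that the fitted model assigns most newly added noise to a component with no trial-to-trial memory.

The next step is one check of whether the model reproduces the variability itself, which needs no new participants. Simulate each person's fit through the actual schedule, and compare real and simulated reaches, processed identically, on within-person variance and lagged autocorrelation in baseline, early rotation, late rotation, clamp and washout. If they agree, report each component's accumulated share of reach variance, describing the execution term as trial-independent variability. If they disagree, for example through an early variance burst or excess clamp drift, withhold that decomposition and refit with an aiming process or phase-dependent noise before building the paper around it.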